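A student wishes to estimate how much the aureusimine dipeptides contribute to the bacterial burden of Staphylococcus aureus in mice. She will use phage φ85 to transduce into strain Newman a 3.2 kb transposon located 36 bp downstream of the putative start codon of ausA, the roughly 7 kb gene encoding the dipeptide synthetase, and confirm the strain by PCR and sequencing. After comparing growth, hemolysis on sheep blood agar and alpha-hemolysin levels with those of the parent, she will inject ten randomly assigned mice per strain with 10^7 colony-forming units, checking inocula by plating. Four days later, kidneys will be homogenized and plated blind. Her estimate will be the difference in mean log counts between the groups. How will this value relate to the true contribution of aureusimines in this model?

The estimate depends on the mutant lacking aureusimines while otherwise matching its parent. Residual synthesis would shrink the difference, but a 3.2 kb insertion after only about 12 codons disrupts essentially the whole coding sequence. Rescue would require both transcription beyond the insertion and a usable downstream start that preserves the enzyme's domains. That is unlikely to yield meaningful activity, so the mutant can reasonably be treated as a null.

Transduction into Newman leaves behind most unlinked mutations from the donor, and sequencing confirms the insertion. Provided growth, hemolysis and alpha-hemolysin match the parent, an accidental defect in a major virulence regulator such as agr or sae is also unlikely. Plated inocula, random assignment and blind counting protect the comparison itself.

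The difference in mean log counts should therefore approximate the true contribution of aureusimines to day-four kidney burden, with no substantial bias expected and with the sampling error of ten mice per group. A value near zero would mean that they contribute little in this model, within the confidence interval.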